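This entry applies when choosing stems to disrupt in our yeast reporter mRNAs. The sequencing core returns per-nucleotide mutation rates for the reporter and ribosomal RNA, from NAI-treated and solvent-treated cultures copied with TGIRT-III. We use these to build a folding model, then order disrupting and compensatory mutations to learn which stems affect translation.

The usual practice of normalizing all bases together can invent stems here, because adenine, normally a strong SHAPE responder, may respond least with NAI and TGIRT-III.

1. Compare treated-minus-control rates by base at accessible, unpaired ribosomal positions, because evidence for this weakness is limited.
2. If adenine is weak but still tracks pairing, scale each base separately. If it does not track pairing, drop its constraints, because scaling amplifies noise.
3. Keep the change only if ribosomal structure prediction improves, then refold before ordering, because quiet adenines alone cannot establish a stem.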